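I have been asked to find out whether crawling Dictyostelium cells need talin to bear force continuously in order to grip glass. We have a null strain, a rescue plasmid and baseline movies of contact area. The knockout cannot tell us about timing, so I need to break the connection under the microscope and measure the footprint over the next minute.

My link must hold, then open promptly. PhoCl and PhoCl2c are tempting, but I cannot count on tension to separate them, even under intense violet light. I will instead join two talin fragments through AsLOV2-Zdk2, which bears roughly 10 pN for minutes in darkness. I want the V416L variant, because slow rebinding limits reconnection between pulses. To open it, I will pulse 458 nm light repeatedly, starting near 3 mW/cm². The evidence covers only two proteins in cultured cells, so I must verify dark rescue and fragment separation in our amoebae.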